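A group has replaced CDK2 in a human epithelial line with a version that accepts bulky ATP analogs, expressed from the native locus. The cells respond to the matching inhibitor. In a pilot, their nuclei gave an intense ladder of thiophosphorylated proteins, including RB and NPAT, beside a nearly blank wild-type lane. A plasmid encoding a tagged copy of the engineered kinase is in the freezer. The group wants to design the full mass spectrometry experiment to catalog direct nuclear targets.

The label accumulated at a site depends on the amount of active kinase, the availability of unphosphorylated substrate and the reaction time. When enzyme or vacant sites are scarce, that product can fall below detection even in a line that responds to inhibitor. One then expresses extra analog-sensitive kinase and verifies partner binding.

Here, however, the pilot shows strong, specific labeling that includes known CDK2 substrates. The product is already large enough. Additional enzyme would risk nonphysiological targets, so the group should use the knock-in alone.

1. Detection requires material, so prepare two or more replicates with about 1 mg of nuclear protein apiece. Include wild-type nuclei with analog and knock-in nuclei with ordinary ATP to reveal background.
2. The analog needs access to the kinase, so isolate nuclei. Hold cells on ice for 15 minutes in 10 mM HEPES pH 7.4, 10 mM KCl, 2 mM MgCl₂ and protease inhibitors. Break them with a Dounce homogenizer, centrifuge through 30% sucrose for 10 minutes at 1,000 × g, and give three washes.
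3. Label in 2 mL of this buffer containing 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S, leaving out ATP and GTP. Collect the nuclei after two hours of rotation at 30°C.
4. Confirm that these batches resemble the pilot by alkylating portions with p-nitrobenzyl mesylate and probing for thiophosphate ester. Digest the remainder and enrich labeled peptides for mass spectrometry.
5. True signal should recur and depend on both enzyme and analog. Take the sites common to all replicates, subtract any seen in a control, and check for known substrates.
6. Isolated nuclei differ from living cells, so compare candidates with phosphoproteomics after inhibition, also covering related kinases that could compensate. Verify the main ones with purified CDK2 and cyclin.

Detection still has a threshold, so absence from the catalog does not exclude a protein.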